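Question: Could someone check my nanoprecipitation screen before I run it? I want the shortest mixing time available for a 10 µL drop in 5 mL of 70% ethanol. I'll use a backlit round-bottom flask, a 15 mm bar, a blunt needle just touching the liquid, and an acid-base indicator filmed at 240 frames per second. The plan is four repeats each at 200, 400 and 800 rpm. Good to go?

Best answer: Your screen searches for an optimum while holding the entry of the feed fixed. That works only if entry hardly matters. In a small vessel it can matter greatly, probably because a falling drop buries itself in the flow and a deposited one loiters above it.

A needle touching the liquid gives you only deposited drops. You'll get something like five seconds at top speed and call it the limit, although the same equipment can manage about one.

Give the drop a fall. From 400 to 800 rpm, 3.5 cm cuts the time by a factor of five to eight, at least matching the three to five you get from doubling speed. Don't screen height at just one speed, though, because at 200 rpm you would see no gain.

Keep your three speeds and run each with the needle clamped 0, 1.75 and 3.5 cm above the surface, making 36 films. Time the 95% approach to uniform colour. Repeats can scatter by several seconds, so rank two settings only when their gap clearly exceeds their scatter.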